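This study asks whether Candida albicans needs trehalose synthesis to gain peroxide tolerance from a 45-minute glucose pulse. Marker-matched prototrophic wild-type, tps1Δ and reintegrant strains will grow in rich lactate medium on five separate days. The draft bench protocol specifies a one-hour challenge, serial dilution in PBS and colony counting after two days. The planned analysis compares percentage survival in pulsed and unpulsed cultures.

The diluent will be changed to 1 M sorbitol for all strains. PBS can kill this mutant, probably osmotically, and unequal losses in challenged and unchallenged samples persist after normalization, potentially mimicking protection. Beforehand, we will hold each strain and treatment in PBS, sorbitol and growth medium for our longest handling time, at least 20 minutes, then plate. Sorbitol will be accepted if its counts match those from medium. Glucose effects will be estimated within strains, using a lower, titrated peroxide dose for the mutant. Unvalidated PBS counts will not support any claim that trehalose is dispensable.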